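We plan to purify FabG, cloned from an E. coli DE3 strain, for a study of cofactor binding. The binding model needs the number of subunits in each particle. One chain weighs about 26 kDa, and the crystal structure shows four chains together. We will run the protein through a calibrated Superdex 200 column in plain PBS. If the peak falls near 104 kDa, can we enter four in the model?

Subunit count equals particle mass divided by chain mass. A column supplies only an elution position, which becomes mass by assuming that your protein migrates like the standards. Unreduced DE3 FabG breaks that assumption: it elutes like a tetramer but is mostly hexamer, dependent on a disulfide requiring the strain-specific Cys167. So check your sequence, and run SDS-PAGE with and without reductant. Then obtain the numerator directly, by mass photometry near 100 nM and native mass spectrometry at several concentrations. Six chains give 156 kDa and four give 104. Enter the count that these masses support.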